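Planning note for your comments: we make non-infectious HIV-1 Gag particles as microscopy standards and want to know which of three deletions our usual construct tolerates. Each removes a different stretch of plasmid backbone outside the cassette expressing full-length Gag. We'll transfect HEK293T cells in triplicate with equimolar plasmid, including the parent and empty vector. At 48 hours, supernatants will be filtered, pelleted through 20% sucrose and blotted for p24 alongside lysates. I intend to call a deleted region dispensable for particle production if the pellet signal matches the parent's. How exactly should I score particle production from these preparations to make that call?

What will the antibody actually see? The cassette expresses Gag without the viral protease, so I expect uncleaved Gag near 55 kDa. That is the band to quantify, rather than one at 24 kDa.

Could a backbone deletion change what the plasmid does inside the cell? Yes. HEK293T cells carry large T antigen, so losing an SV40 origin could lower copy number and expression. Gag assembly also depends on concentration, so a modest drop in expression could cause a larger drop in release. Does that mislead you? I don't think so. You want to know whether the construct still yields particles, and a lower yield is a real failure whatever its cause. Dividing pellet by lysate could hide that failure, so I would use the lysate only to explain differences.

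Could the particles alter the culture as they accumulate? They cannot spread, and any reuptake should be similar at similar yields. What about Gag from dying cells? Filtration and the cushion remove most debris and soluble protein. Some vesicles will pellet, but the Gag sequence is identical throughout, so I see little reason for a deletion to replace particles with an equal amount of other material.

Could unequal yields look equal? They could if the blot saturates. A twofold dilution series of the parent pellet on each blot would show that and provide a standard curve.

I am fairly confident you can go ahead as planned. Load the same fraction of each pellet from equal supernatant volumes. Subtract the empty vector background from the 55 kDa band, read it within the linear range, and express it relative to the parent mean. Define a match beforehand, for example within twofold, and call the region dispensable under these conditions if the confidence interval from the triplicate log values lies within that margin.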